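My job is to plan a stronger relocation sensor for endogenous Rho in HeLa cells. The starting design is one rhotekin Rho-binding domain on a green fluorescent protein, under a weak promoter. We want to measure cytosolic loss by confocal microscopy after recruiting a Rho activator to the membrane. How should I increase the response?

My first thought is to repeat the domain. That adds avidity, which can also reinforce stray binding and park a probe at the membrane before anything happens. Two back-to-back WASp CRIB domains do prelocalize, possibly through lipid binding, which is why that Cdc42 sensor is better built as a sandwich around the fluorescent protein or on a dimeric tag.

For that to spoil my design, the repeated domain would have to stick at rest strongly enough to cancel the gain. But mine is rhotekin's, for which repetition is known to improve the sensor. I'll clone the copies in tandem, keep the weak promoter, and measure background-corrected cytosolic depletion as usual.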